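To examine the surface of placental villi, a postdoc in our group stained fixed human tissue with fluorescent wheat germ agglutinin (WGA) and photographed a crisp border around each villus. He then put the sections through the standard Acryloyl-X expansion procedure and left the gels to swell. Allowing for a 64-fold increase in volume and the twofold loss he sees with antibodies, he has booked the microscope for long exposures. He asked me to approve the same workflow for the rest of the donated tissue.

I would not approve it yet. His allowance for volume is right, but the twofold loss is borrowed from a very different protein. With so few lysines, WGA is poorly captured by amine-reactive Acryloyl-X. The crisp photographs show that it bound the tissue, but cannot show that it will stay in a gel. Longer exposures will not restore borders whose label has washed out.

Fresh sections should receive biotinylated WGA (try 5–20 µg/mL overnight after mild permeabilization), a thorough wash, and then acrylamide-modified streptavidin (try 10–20 µg/mL overnight). Only after another wash should he anchor, gel and digest. The streptavidin is thereby built into the network at each stained border, and the lectin becomes dispensable. With the protease cleared, an overnight incubation in roughly 1 µM biotin-coupled fluorophore makes the borders visible, and he can wash and expand. No earlier solution should contain free biotin.

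Reports from other labs disagree, so he should confirm the gain in placenta. His existing gels provide the comparison, and a section with WGA omitted will show background from tissue biotin and stray binding.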